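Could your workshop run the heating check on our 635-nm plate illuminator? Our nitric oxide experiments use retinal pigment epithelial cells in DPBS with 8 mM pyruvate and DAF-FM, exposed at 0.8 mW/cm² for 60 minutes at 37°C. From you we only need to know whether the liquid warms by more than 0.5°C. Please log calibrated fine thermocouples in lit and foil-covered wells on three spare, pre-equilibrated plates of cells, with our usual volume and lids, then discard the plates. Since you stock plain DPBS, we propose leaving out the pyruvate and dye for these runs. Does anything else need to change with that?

At 0.8 mW/cm² for 3,600 seconds, the illuminator delivers about 2.9 J/cm². A liquid layer 3 mm deep, for example, has a heat capacity near 1.3 J per degree per square centimetre, so complete absorption without losses would warm it by roughly 2°C. Real warming from light should be much smaller, but this bound does not exclude 0.5°C, and the electronics can contribute heat too. The measurement is therefore worth making.

A substitute liquid gives a valid heating test when it absorbs, stores and loses heat like the original. Pyruvate absorbs in the ultraviolet, and DAF-FM and its nitric oxide product absorb near 500 nm, with negligible absorption at 635 nm. Removing them takes away no meaningful absorber. Pyruvate at 8 mM is under a gram per litre, too little to alter heat capacity, conductivity or evaporation appreciably. Any pigment that does absorb red light is in the cells, which remain present, as do the plastic, the usual volume and the lids.

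The omission could matter biologically, because pyruvate supplies fuel and scavenges peroxide. However, a monolayer's metabolic heat is far too small to shift the well by half a degree, and an hour in plain DPBS will not materially change its pigment content. The plates are discarded afterwards, so altered metabolism cannot carry over into any nitric oxide result.

The remaining risks concern the thermometry. A probe can absorb light directly, but a fine junction immersed in liquid sheds heat too efficiently for that to matter at this irradiance. Pre-equilibration removes the warm-up drift that could mimic an exposure effect. Foil-covered wells provide the unlit comparison, while heat reaching both sets of wells from the housing would still appear in the calibrated logs as a rise from baseline. Three plates give a reasonable measure of repeatability for a simple threshold question.

Nothing else needs to change. The workshop can run the check in plain DPBS, without pyruvate or dye, exactly as proposed.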